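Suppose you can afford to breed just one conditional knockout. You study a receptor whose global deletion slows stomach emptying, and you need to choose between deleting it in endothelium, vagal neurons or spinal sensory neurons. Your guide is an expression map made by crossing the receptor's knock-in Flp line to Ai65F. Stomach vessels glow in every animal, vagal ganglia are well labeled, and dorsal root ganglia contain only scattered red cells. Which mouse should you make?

The picture invites you to choose endothelium and dismiss spinal neurons, and both decisions could waste a year. The reporter carries its own promoter, and in vessels of the gut, trachea and bladder it can be active without Flp. That yields genuine protein, mouse after mouse. Assume for now that those vessels are background.

Your first and most valuable move is to examine stomachs and both kinds of ganglia from animals carrying only Ai65F. Match the copy number, stain and exposure. A clean lung from an earlier project will not do. The vascular pattern is known only from limited, descriptive evidence, so you need to look.

Second, compare the genotypes for each cell type, since a nerve and the vessel touching it may give different answers. Clean control vessels would put endothelium back under investigation.

Third, remove shared labeling from your map and say that it occurred without Flp. Endothelium then earns a knockout only through independent evidence, such as in situ hybridization.

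Fourth, entertain an embryonic role on the strength of this map only where labeling depends on Flp. Missing adult transcript cannot separate history from leak.

Fifth, test neurons from each ganglion with an agonist, regardless of color. Count those that are both red and responsive. Divide by all red neurons and you have predictive value. Divide by all responders and you have sensitivity. The same mouse can report most responders in one ganglion and only a small minority in another, so spinal neurons remain candidates.

Sixth, where label is sparse, repeat the assay in intact ganglia to exclude culture artifacts, and try another reporter. If that is sparse too, suspect the driver, which may make too little Flp. Two driver copies might help, although this is unproven.

Now choose your knockout from the populations in which you have verified the receptor.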